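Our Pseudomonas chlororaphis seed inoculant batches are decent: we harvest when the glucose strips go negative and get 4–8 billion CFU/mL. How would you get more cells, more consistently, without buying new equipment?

I'd first try harvesting a few hours later. P. chlororaphis can oxidise glucose to gluconate and 2-ketogluconate, which the strips don't detect, so a negative strip may leave a variable amount of growth still to come. On the next batch, measure pH, OD and CFU when the strip turns negative and 2, 4, 8 and 12 hours afterwards. The pH often rebounds as those acids are consumed. Harvest where CFU levels off, since early stationary cells also tend to survive drying better.

For consistency, standardise the inoculum. Start each batch from a single-use frozen aliquot, grow the preculture to the same late exponential OD, and inoculate at about OD 0.05, holding at 28 °C. Avoid serial subculturing, which favours gacS/gacA mutants that grow well but lose much of their biocontrol activity. If your strain is normally orange, watch for pale colonies on your count plates.

For more cells, improve oxygen supply before adding sugar. In flasks, fill to 10 to 20% and shake at 200 to 250 rpm with breathable closures. In a tank, raise stirring and airflow as far as foaming allows. Then try one or two additions of 5 g/L glucose as it runs out, each with about 1 g/L ammonium sulfate so nitrogen keeps up. Small feeds limit acidification, but aim to hold pH at 6.5 to 7.2 using around 50 mM phosphate or small base additions. If feeding doesn't help, try 2 to 5 g/L yeast extract and check magnesium and iron. If acid remains the problem, glycerol at 10 to 20 g/L is a good alternative, although the lag may be longer and your strips won't work.

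Compare your current process, later harvest, and later harvest plus feeding in triplicate from one preculture. Plate two independent, well-vortexed dilution series each, since counting error alone could explain much of a twofold range. Pick the winner by CFU per seed after drying and your usual storage period.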